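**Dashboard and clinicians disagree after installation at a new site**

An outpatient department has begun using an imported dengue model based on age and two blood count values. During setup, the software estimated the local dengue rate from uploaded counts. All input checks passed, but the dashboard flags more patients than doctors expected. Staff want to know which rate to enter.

**Likely cause:** Automatic estimators such as expectation-maximisation attribute score changes to prevalence, even when a different analyser or later presentation is responsible. An excess of around 20% in relative terms is plausible despite normal input checks. That figure rests on limited evidence, and your error could run the other way.

**Main fix:** Enter a laboratory-confirmed rate. Use current records only if testing was representative, since testing just flagged patients inflates the rate. Otherwise, test every eligible arrival until you have about 100 results for ±10 points, or 400 for ±5. With confirmed rate π and training rate t, add ln[π(1 − t)/(t(1 − π))] to the original model's intercept.

**While waiting:** Turn off automatic estimation. The average unadjusted prediction is a rough placeholder, biased towards t. See whether higher or lower rates would change decisions. Avoid switching to confusion-matrix inversion, which can even return impossible rates.

**If trouble persists:** Check that training covered your patients' ages, because changing the rate cannot repair ranking. Inspect calibration on fresh confirmed patients, refit intercept and slope if needed, and set your own alert threshold. Refresh the rate seasonally.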